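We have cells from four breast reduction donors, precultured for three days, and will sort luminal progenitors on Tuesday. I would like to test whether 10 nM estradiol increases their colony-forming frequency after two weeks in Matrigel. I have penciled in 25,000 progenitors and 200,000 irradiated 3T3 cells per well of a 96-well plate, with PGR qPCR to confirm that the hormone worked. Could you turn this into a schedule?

Double the progenitors to 50,000 and omit the 3T3 cells from your main wells. Progenitors this dense generally maintain themselves, whereas feeders lift the baseline enough to make a twofold hormone response barely visible.

On Tuesday, assay input colony frequency and seed onto 50 µL of phenol red-free, growth factor-reduced Matrigel. Use phenol red-free SF7 with 100 µg/mL bovine pituitary extract.

On day seven, withdraw the extract and start ethanol, estradiol, estradiol with 500 nM fulvestrant, and fulvestrant alone.

On day fourteen, dissociate, replate identically on feeders, and divide colonies by epithelial cells plated. Look for vehicle near input and a gain that fulvestrant abolishes.

Broaden the qPCR to PGR, GREB1, H19 and ESR1. Rest spare established gels for 48 hours in phenol red-free medium with 5% charcoal-stripped serum, then treat for 24 hours. Consider sampling after seven treatment days too. PGR is usually induced, but unchanged PGR and TFF1 alone cannot disqualify a culture.

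Findings are limited and inconsistent between labs, so verify masking with feeder-containing duplicates, also at 50,000 progenitors.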